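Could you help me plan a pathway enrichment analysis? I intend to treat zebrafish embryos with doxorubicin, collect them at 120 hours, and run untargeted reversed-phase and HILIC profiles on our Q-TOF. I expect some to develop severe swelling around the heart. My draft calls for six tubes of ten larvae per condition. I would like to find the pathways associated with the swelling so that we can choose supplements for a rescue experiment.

Your pathway list will depend most on what goes into each tube. Severely abnormal larvae differ metabolically from other treated larvae, and mixing them leaves you unable to tell which changes belong to the swelling. You may gain nothing in return, because one larva can deliver roughly as many quality-filtered features as ten.

That result varies from lab to lab, so begin with about five singles and five pools of ten from one clutch at 120 hours. Include blanks, repeat injections and dilutions of both. Look at which features pass, their precision, and whether the metabolites in your candidate pathways survive. If singles lose these or measure them too noisily, use the smallest adequate pool of matching phenotype. Otherwise, proceed with individuals as follows.

1. Expose one embryo per well, alongside controls from the same clutch. Record swelling, other defects, hatching and survival, since a dose that kills few can still stop most from hatching.
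2. Freeze 8–12 survivors per condition in separate tubes, including swollen and normal-looking ones.
3. Freeze-dry, bead-mill each in 500 µL of 80% isopropanol, and centrifuge. Inject 20 µL for reversed-phase and 4 µL for HILIC.
4. Give every batch blanks, aliquots of a pooled reference diluted to one larva equivalent, and a 50–200% reference dilution series.
5. Retain features whose reference median is at least 2.5 times the blank median, whose dilution slope is positive with R² above 0.64, and whose reference relative standard deviation is below 60%. Require at least 80% detection in both dilution and biological samples.
6. Divide intensities by the batch's reference median and then by the same-clutch control median.
7. Mark the phenotypes on a principal component plot to see whether the swollen larvae drive the separation.

Then run enrichment on the identified metabolites that distinguish swollen from normal-looking treated larvae, and choose your supplements from those pathways.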